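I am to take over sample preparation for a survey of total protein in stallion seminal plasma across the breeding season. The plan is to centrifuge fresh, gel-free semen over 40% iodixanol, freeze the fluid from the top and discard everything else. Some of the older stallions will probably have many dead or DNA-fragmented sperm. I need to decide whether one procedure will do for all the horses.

I should use the planned 40% cushion for every horse. It stops nearly all the sperm in a band below the fluid I want.

The older stallions would need different handling if I were trying to recover their best cells. Dead and fragmented sperm sit on 40% iodixanol among the sound ones, so that band is about as damaged as the ejaculate. To improve it, I would bring the semen to 30%, place it between 40% and 20%, and save the 20%/30% interface.

But my sperm band is going in the waste, so its mixture of good and bad cells has no bearing on the choice. Mixing the semen with extender and stock would also dilute the very plasma I am supposed to measure.

I will layer the semen over the cushion and spin all samples alike. Then I will pipette off the plasma, stopping well above the band, check a drop for stray sperm as usual, and respin the fluid if any remain. I am keeping the existing procedure and freezing the cleared plasma.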